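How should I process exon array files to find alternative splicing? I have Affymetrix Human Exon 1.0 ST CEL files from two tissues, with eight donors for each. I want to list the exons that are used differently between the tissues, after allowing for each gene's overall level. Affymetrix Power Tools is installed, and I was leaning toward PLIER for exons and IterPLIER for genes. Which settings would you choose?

Best answer: Choose RMA for both levels. You will be calculating a splicing index, SI = ΔE − ΔG, the log2 exon change minus the log2 gene change. Expression cancels only if both estimates respond equally to it. IterPLIER gene changes tend to outrun PLIER exon changes, so ordinary exons look skipped in up-regulated genes and included in down-regulated ones. Stricter p-values won't cure that.

Run `apt-probeset-summarize -a rma` twice, with core probesets (`-s`) and then core meta-probesets (`-m`). The output is already log2. Add `-a dabg` and antigenomic background probes to the exon run, and call an exon present in a tissue if p < 0.05 in at least half its samples. Keep uniquely hybridizing exons present in either tissue, from genes with at least half their exons present in each. Subtract gene from exon signal per sample, and test between tissues.

Then plot SI against ΔG, expecting a correlation near zero. RMA removes this bias but isn't proven more accurate for individual events, so confirm your favorites by RT-PCR.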